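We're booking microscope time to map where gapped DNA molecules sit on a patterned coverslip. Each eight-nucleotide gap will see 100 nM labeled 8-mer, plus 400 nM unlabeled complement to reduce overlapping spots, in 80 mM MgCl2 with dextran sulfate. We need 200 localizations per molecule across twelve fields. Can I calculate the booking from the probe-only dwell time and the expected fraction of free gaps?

That calculation carries a lifetime measured without a rival into a mixture that contains one. It holds only if the rival waits for vacancies. A rival that also hastens departures, probably by invading occupied sites, reduces the yield of each visit as well as the number of visits.

Your localizations scale with event frequency multiplied by dwell. If dwell were halved while detected events came at the predicted frequency, you would collect about half the predicted total, and underfilled positions might be scored as empty.

An unlabeled complement at 100–600 nM can markedly shorten dwell in this kind of gap and buffer, even though no toehold is provided. Not every lab sees it, so run a pilot before booking. Measure dwell and localizations per molecule at 0, 100, 400 and 600 nM, with matched and single-mismatch competitors in separate series. Use short exposures to catch brief events, and finish without competitor to confirm that the sites survive. Then, at your intended exposure, measure localizations per molecule per minute with 400 nM matched competitor. Divide 200 by the rate for your slower molecules, and multiply by twelve for the imaging time.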